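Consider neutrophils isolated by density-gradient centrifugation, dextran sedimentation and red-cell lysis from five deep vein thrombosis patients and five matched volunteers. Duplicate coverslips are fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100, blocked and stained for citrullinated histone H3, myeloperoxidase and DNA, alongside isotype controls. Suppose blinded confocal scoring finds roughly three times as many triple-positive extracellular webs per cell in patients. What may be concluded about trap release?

The density gradient leaves lymphocytes and monocytes at the interface, while granulocytes sediment with the red cells. Dextran and lysis then remove the red cells, typically leaving roughly 90–95% neutrophils, with eosinophils making up much of the remainder. When a neutrophil releases a trap, it expels decondensed chromatin coated with granule proteins. An extracellular DNA web carrying both citrullinated histone H3 and myeloperoxidase is therefore good evidence of a trap, as opposed to DNA spilled from any damaged cell. Isotype controls check for nonspecific antibody binding, and blinding protects the scoring.

Since the result is expressed per cell, could the two groups simply have yielded different mixtures of cells? For that to produce a threefold difference, neutrophils would have to be only about a third as common in the volunteer preparations, meaning around 30% purity against 90% in patients. This method does not behave that way with healthy blood, and so many cells lacking lobed nuclei and myeloperoxidase would be obvious in the same images. A realistic difference, such as 85% against 95%, would shift the ratio by only about 1.1-fold. Cell composition cannot account for the finding.

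It is reasonable to conclude that neutrophils from these patients release more traps under the assay conditions, about three times as many per cell as those from matched volunteers. As no stimulus was added, this represents greater spontaneous release outside the body, consistent with the cells having been primed in the circulation. The duplicate coverslips should be averaged for each person, so that the comparison and its confidence interval rest on five people per group. The finding associates deep vein thrombosis with increased trap release, although it does not say whether that tendency preceded the clot or followed it.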